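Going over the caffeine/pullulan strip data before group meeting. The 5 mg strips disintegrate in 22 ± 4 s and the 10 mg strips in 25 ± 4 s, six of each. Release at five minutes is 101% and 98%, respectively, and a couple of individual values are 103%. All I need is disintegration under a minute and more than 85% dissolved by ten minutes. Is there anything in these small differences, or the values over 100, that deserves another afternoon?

No, both strengths comfortably meet your criteria, and neither point deserves another afternoon. The 3 s gap is within the scatter for six strips each, and even if real, it hardly matters against a 60 s limit. Release of 101% versus 98% means both are essentially fully dissolved. Individual values of 103% are ordinary, because strip content and the assay each vary by a few percent, so report them as measured without capping them at 100%.

For group meeting, show the individual values with your limits marked and say, "Both strengths disintegrated in about 25 seconds or less on average and released essentially all their caffeine by five minutes, meeting both targets."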